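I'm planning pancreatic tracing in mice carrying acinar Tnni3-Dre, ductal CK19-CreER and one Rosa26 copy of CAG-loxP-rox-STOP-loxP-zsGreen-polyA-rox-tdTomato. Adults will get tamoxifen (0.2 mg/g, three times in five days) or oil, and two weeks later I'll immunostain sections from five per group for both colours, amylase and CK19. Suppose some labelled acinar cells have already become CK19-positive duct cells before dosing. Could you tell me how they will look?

The outcome follows from the interleaved recombination sites. In an acinar cell, Dre recombines the two rox sites and removes everything between them: the STOP cassette, the second loxP site and zsGreen with its polyA. The remaining allele is CAG-loxP-rox-tdTomato. This change is permanent, and CAG keeps driving tdTomato after the cell adopts a duct identity and stops expressing Dre.

One possible concern is that the converted cell now expresses CK19-CreER, so tamoxifen might turn it green and disguise its origin. However, only one loxP site remains and the zsGreen sequence is gone. With a single reporter copy, there is no second allele for Cre to activate. Lingering tamoxifen or leaky CreER therefore cannot change its colour.

Another concern is that a red acinar cell pressed against a thin CK19-positive duct could resemble a converted cell. This could affect occasional boundaries, but optical sections showing CK19 and tdTomato around the same nucleus, together with the amylase stain, should resolve them.

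The converted cells will be tdTomato-positive, zsGreen-negative and CK19-positive, with amylase absent if conversion is complete. They will look the same after tamoxifen or oil. After tamoxifen, they will appear as red cells among native duct cells that are green or, where Cre did not act, unlabelled. After oil, those neighbours will be essentially unlabelled. Labelled acinar cells that have not converted will also be red, but amylase-positive and CK19-negative.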